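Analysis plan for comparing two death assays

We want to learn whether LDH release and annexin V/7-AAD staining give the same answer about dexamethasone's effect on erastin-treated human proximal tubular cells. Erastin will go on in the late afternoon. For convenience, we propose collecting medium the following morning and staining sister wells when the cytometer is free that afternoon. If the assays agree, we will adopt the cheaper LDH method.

That schedule could make two sound assays appear to contradict each other. In one human tubular line, and possibly others, dexamethasone pretreatment yields more death than vehicle at 16 h of erastin but less at 24 h. Morning LDH and afternoon staining would confuse the assay with the hour.

We will therefore run both assays at both times. Each of three independent platings will receive 1 µM dexamethasone or vehicle for 16 h before 5 µM erastin. Controls will omit erastin or combine it with either 1 µM ferrostatin-1 or 50 µM deferoxamine. LDH will be scaled to the total after lysis, and staining will include detached cells.

For each assay, we will calculate steroid minus vehicle at 16 h and again at 24 h, without pooling. If no sign change appears, one further time will be included, earlier when only protection is seen and later otherwise.

We will adopt LDH if it agrees with cytometry on the direction at every sampled time, even if that direction changes between times.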